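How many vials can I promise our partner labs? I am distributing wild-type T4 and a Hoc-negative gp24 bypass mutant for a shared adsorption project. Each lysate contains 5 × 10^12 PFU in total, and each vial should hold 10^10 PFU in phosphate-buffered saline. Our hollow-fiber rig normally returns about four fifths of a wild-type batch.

Most people would apply the usual yield and promise 400 vials each. However, T4 missing both gp24 and Hoc can be inactivated during pumped filtration, despite Hoc's reputation as dispensable. The limited evidence provides no dependable correction factor.

Exchange that mutant by gravity size exclusion, pool the void peak, and check that it is concentrated enough for your vials. Your vial count is measured titer × pooled volume/10^10. Use the rig only if repeated small pilots beside wild type preserve enough total PFU, and promise nothing until you have titered the product.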